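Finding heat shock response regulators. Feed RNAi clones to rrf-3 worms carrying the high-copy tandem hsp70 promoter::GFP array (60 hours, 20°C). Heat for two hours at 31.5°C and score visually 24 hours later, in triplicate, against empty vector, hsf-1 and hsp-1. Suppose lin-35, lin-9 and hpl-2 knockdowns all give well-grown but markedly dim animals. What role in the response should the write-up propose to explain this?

Dim animals would ordinarily suggest that the targeted genes help activate the response, as hsf-1 does. That inference requires the reporter to remain equally available for transcription after every knockdown. The feeding bacteria, heating and recovery period are shared with the controls, and good growth argues against sickness or a general failure of translation large enough to cause marked dimming.

The array, however, is more than a passive readout. High-copy tandem DNA is a target for repeat-directed silencing by small RNAs and chromatin. The rrf-3 background also does more than improve knockdown, because its enhanced RNAi predisposes somatic transgenes to silencing. The identity of the hits then matters: lin-35, lin-9 and hpl-2 are all synMuv B genes, whose loss gives somatic cells germline-like features, enhances RNAi and promotes silencing of repetitive transgenes. This effect can be strong in otherwise healthy worms, so it is sufficient to explain the whole result. Empty vector, hsf-1 and hsp-1 would all behave as expected, since none tests whether another knockdown has silenced the array.

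Chromatin regulators could also affect native heat shock genes, but GFP cannot distinguish that possibility here. The deciding measurement is RT-qPCR of endogenous hsp-70 and hsp-16.2 before and shortly after heating, using primers that do not amplify array sequences. Dimming of an unrelated repetitive reporter, with normal induction of a single-copy heat shock reporter, would further support silencing.

The write-up should therefore propose no role in the heat shock response on this evidence. The likeliest explanation is enhanced transgene silencing after synMuv B knockdown, with endogenous induction largely intact. The three genes should be listed as probable reporter artefacts, and reconsidered as positive regulators only if induction of the native transcripts also falls.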